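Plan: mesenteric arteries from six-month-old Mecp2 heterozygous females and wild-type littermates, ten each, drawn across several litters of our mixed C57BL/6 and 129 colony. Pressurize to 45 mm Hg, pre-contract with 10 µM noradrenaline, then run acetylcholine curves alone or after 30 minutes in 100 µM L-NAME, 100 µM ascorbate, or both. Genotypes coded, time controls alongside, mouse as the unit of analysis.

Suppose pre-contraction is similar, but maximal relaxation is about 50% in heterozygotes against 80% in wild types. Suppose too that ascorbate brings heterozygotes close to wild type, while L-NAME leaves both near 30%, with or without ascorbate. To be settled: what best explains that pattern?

We can start by splitting relaxation into what L-NAME removes and what it leaves. Wild types fall from 80% to 30%, so roughly 50 points depend on nitric oxide synthase. Heterozygotes fall from 50% to 30%, giving only about 20. The pathways need not add exactly, but the deficit sits in the L-NAME-sensitive part.

What else differs between these mice? Each carries its own mixture of C57BL/6 and 129 alleles, which can affect vascular function. However, littermates draw unlinked alleles from the same parents regardless of Mecp2 genotype, so across several litters these mainly add scatter. A 30-point artefact would require a strong modifier to sort very unevenly between two groups of ten, which is unlikely. DNA flanking Mecp2 does travel with the mutation and would not cancel, but it would need to carry a large vascular effect in a single copy. That is a remote alternative to the known mutation.

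We should also ask whether ascorbate simply adds relaxation, with wild types gaining little because they are near their ceiling. If it acted through an independent dilator route, it should also lift the L-NAME curves, where there is plenty of room. It does not. Similar pre-contraction gives us comparable denominators, and the time controls cover drift during incubation.

The best explanation is therefore reduced nitric oxide bioavailability in the Mecp2 heterozygotes, caused by a rapidly reversible oxidative disturbance, with the L-NAME-resistant component preserved. Rescue within 30 minutes suggests that the synthase and smooth muscle remain capable of a nearly normal response. Superoxide consuming nitric oxide, or oxidation of tetrahydrobiopterin uncoupling the synthase, would each fit. Ascorbate does not distinguish them, so we can conclude that the deficit is redox-sensitive and nitric oxide-dependent without naming the oxidant's source.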